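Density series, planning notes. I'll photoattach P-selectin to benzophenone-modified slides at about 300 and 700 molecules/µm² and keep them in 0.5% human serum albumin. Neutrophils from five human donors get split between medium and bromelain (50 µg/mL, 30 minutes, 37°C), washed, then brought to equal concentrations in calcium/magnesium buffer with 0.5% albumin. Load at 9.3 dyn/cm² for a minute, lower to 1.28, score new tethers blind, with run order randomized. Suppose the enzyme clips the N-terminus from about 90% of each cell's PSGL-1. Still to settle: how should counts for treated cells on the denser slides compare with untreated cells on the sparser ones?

Tethering to P-selectin depends on the N-terminal tip of PSGL-1, which carries the sulfotyrosines and the critical O-glycan, so clipped molecules are effectively inactive. To a first approximation, the chance of capture scales with intact ligand multiplied by selectin density. Untreated cells on sparse slides give 1 × 300 = 300, while treated cells on dense slides give 0.1 × 700 = 70. A 2.3-fold increase in selectin cannot make up for a tenfold loss of ligand. That would take roughly 3,000 molecules/µm².

Could sticking to the modified glass or albumin close the gap? It would have to supply most of the counted events. Albumin passivates the surface, however, and resting neutrophils are poorly captured without selectins at 1.28 dyn/cm², because their integrins engage too slowly. Loading at 9.3 dyn/cm² also gives them little chance to settle and stick. Both groups share the same surface chemistry and blocking, so occasional background contacts would soften the ratio slightly without changing the order.

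The exact ratio is less certain than its direction, since capture of untreated cells may be approaching saturation and very brief tethers may escape scoring. Counts will be compared within each donor.

Treated cells on the denser slides should form clearly fewer new tethers than untreated cells on the sparser slides, roughly a quarter as many.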